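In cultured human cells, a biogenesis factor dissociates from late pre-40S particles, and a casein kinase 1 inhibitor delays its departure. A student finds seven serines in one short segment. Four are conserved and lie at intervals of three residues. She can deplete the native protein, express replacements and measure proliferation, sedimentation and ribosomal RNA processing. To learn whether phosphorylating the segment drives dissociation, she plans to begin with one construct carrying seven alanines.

**1. Why could her construct give a false negative?**

The segment may contribute to attachment. Altering all of it could make the factor loose enough to dissociate without the kinase, leaving every readout normal even though the native protein depends on phosphorylation.

**2. What should her first experiment contain?**

Above all, it needs a mutant with alanines at only the four regularly spaced serines, which could lose the trigger while staying firmly attached. She should add overlapping pairs of those four, the four plus a neighbour, the other three alone, and a four-glutamate mimic. Wild type and the seven-alanine construct run in parallel. She then pursues whichever mutant accumulates most on particles and checks that it holds up RNA processing.

**3. Suppose four alanines trap the factor but seven do not. What follows?**

If purified kinase labels the healthier mutant less, the added changes have probably bypassed regulated release. That interpretation draws on one yeast protein whose binding strength was not measured. She can test it by asking whether the seven-alanine protein still departs when the kinase is depleted.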